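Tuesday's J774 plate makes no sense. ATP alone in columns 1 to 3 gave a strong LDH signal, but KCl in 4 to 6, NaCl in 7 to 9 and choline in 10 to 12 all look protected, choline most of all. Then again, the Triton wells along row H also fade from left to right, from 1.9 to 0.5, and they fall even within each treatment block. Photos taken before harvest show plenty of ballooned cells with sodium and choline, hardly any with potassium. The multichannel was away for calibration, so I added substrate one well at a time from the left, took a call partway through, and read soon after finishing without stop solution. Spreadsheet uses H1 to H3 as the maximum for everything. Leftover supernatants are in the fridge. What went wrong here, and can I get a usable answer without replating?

Unequal development time is almost certainly the problem, and the supernatants should rescue it. The left wells reacted longest, so dividing everything by H1 to H3 created false protection on the right. Triton fading within each block fits timing better than salt interference. Your photos suggest that only potassium protected.

Reassay today, since LDH generally keeps for a few days at 4°C but gradually declines. Don't freeze the samples. Bring them to room temperature and load a fresh assay plate with treatments interleaved, including Triton samples and medium blanks. Add fresh substrate with a borrowed multichannel or repeater, develop in the dark for the kit's time, usually 30 minutes, and stop in the same order and at the same pace. With a single pipette, work in small timed batches. Test a Triton sample first to see whether you need to dilute.

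Subtract blanks and normalize each treatment to its own Triton wells. Those should now agree within blocks. If blocks still differ, spike one lysate into each medium to check for salt interference.

If too little supernatant remains, normalize the original blank-corrected readings to each column's own Triton well. That only works if you pipetted column by column, and is provisional, especially around the phone call.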